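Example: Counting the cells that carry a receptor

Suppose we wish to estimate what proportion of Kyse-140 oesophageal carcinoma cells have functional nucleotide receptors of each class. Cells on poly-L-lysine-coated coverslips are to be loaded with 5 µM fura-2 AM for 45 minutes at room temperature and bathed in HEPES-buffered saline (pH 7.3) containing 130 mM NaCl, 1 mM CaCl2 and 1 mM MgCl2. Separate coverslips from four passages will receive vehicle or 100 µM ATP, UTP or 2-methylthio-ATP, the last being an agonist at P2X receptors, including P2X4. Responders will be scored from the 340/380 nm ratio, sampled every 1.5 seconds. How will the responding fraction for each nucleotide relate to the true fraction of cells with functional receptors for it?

If your count came out wrong despite quiet vehicle traces and good ATP responses, the likeliest hidden step would be between receptor opening and a visible calcium rise. Could P2X4 pass sodium while fura-2 saw nothing? It is among the more calcium-permeable P2X channels, with calcium carrying roughly a tenth of its current, somewhat less at 1 mM. As a rough estimate, just 20 pA in a 2 pL cell delivers several micromolar total calcium per second. Even with only one ion in a few hundred remaining free, that gives a detectable rise within seconds. Only cells with very small currents should be missed. Your pH and magnesium permit activation at 100 µM agonist, and P2X4 desensitises over seconds, so sampling every 1.5 seconds should catch the transient.

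Working further back, ATP released during handling could desensitise receptors before you add anything, which vehicle would not reveal. To erase responses to such a high dose, though, it would have to persist at substantial levels. A monolayer's release is diluted into the bath and degraded, and separate coverslips avoid desensitisation by earlier agonists, so I would expect little loss.

The remaining risk lies in naming the receptors. ATP activates both P2X and P2Y receptors, and 2-methylthio-ATP also activates P2Y1. That leaves the count for each nucleotide intact, but assigning responders specifically to P2X would require showing dependence on extracellular calcium and persistence under P2Y1 blockade.

I would expect each responding fraction, after allowing for vehicle responses, to approximate the true fraction with functional surface receptors for that nucleotide, falling slightly short through the weakest cells. That includes 2-methylthio-ATP: few responders would mean that few cells have appreciable functional surface P2X4.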